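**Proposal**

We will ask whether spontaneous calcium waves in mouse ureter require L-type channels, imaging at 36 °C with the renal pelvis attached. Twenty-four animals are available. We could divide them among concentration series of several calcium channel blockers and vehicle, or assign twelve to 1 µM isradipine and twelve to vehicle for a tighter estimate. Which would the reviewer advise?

**Review**

The second design lets a single compound stand for a single protein. If that compound also acts on related machinery affecting the outcome, the two effects are inseparable at any sample size. Cell biologists face this with bafilomycin, which stops lysosomal digestion but probably also holds proteins in the Golgi, so that their normal delivery to lysosomes is underestimated.

Isradipine inhibits T-type as well as L-type channels. T-type channels appear to support activity in the attached pelvis, which drives the ureter, so silence downstream could exaggerate the ureter's own L-type dependence.

Choose the first design. In mouse pelvis, limited evidence shows dihydropyridines disagreeing: at 1 µM, isradipine removes detectable waves and nicardipine preserves their frequency and spread. Abolition may involve T-type block, while resistance may reflect Cav1.3, a less sensitive L-type channel. Whether the ureter itself behaves this way needs testing.

Allocate six animals each to nicardipine, isradipine, the selective T-type blocker TTA-A2 and time-matched vehicle. Step tenfold from 1 nM to 10 µM, recording pelvis and ureter separately. Look for submicromolar suppression by both dihydropyridines before claiming L-type dependence, and do not claim independence merely because waves persist.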